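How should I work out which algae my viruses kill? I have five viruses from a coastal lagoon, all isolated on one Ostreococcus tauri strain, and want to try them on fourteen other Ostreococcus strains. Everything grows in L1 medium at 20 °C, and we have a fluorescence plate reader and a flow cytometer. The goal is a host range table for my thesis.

Best answer: Each blank in that table will be read as a fact about two organisms, although it records only what one test could show. When an outcome depends on how the partners are brought together, a single test can leave blanks that another would fill. Your fourteen unfamiliar strains are where this matters. If you simply watch for collapse in the plate reader, your viruses may look more specialised than they are.

Ostreococcus strains that survive a virus in liquid can be cleared by it in soft agarose, and occasionally the reverse happens. Nobody knows why, so run every pair both ways, with the same lysate, starter cultures, light and temperature.

Embed exponentially growing cells in 0.15% agarose, spot 3 µl of lysate in duplicate, and score clearing after seven days. In liquid, mix about 10^6 cells and 10^7 particles per ml, and follow fluorescence relative to uninfected controls for about fifteen days. Repeat disagreements with a dilution series, then give plate lysis and liquid lysis separate columns in your table.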